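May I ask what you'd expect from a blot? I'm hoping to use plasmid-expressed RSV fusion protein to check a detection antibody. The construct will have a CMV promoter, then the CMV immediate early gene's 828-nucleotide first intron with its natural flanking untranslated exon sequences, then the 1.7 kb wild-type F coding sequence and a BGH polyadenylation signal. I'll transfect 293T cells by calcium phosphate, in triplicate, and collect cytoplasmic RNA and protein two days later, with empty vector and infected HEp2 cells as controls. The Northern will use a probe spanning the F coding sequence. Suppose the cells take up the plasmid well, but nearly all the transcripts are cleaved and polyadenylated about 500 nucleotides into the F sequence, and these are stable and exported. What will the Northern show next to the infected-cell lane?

My first thought is that you'll see a much shorter band than in infected cells. About 500 nucleotides of F, plus the spliced leader and a poly(A) tail, makes roughly 0.8–0.9 kb, against roughly 2 kb for viral F mRNA. Your probe covers that first stretch, so it will detect it.

Could faulty splicing change that? It would have to affect a large share of transcripts, for instance by skipping to a cryptic acceptor inside F. But this intron normally splices efficiently, and you've kept its natural flanking exons, so there's little reason to expect that. Cleavage within F already shortens the message without any splicing error.

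So the first reading holds. Expect a clear, somewhat broad band around 0.8–0.9 kb in all three transfections, little or no full-length message, and nothing with empty vector. The infected lane should show its main band near 2 kb, perhaps with fainter, larger readthrough transcripts. The truncated RNA can't encode full-length F, so use infected lysate or a codon-optimized construct to check your antibody.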